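Do the cells you harvest still have the property you gave their culture? Some root bacteria shed a marker plasmid when grown without antibiotic. Their unmarked descendants are missed on selective plates, or credited to a competitor, and a strong strain looks weak. Any calculation that assumes a uniform population after growth needs a measured fraction behind it.

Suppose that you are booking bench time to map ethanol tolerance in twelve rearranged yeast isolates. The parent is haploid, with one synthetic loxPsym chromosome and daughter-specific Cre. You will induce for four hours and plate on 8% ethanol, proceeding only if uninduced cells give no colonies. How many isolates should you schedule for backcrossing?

This schedule depends on a costly state surviving outgrowth, during which cells free of it tend to prosper. Mother cells and Cre mutants avoid lethal recombination and probably accumulate, much as plasmid-free bacteria do. Here, however, the error is an overcount, and twelve picks might supply only three to five rearranged strains. A correction factor cannot tell you which ones to cross.

A colony-free control shows dependence on induction, which unrearranged colonies share for reasons still unknown. Schedule twelve crosses, but fill the places as follows.

1. Use a reporter that Cre inverts from Ura+ to Leu+, and omit leucine from the ethanol plates. Allow for few survivors.
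2. Test random isolates with primers flanking loxPsym sites, and call the positive fraction p.
3. Sequence some negatives, and call their rearranged fraction q.
4. Report p + (1 − p)q with counts and uncertainty, and keep picking until twelve isolates are confirmed.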